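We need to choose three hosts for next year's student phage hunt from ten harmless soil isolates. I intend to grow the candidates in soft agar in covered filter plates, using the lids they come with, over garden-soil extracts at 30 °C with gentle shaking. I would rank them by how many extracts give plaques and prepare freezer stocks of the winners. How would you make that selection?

Build the ranking from wells sealed with adhesive PCR film, or you risk rejecting good hosts on false negatives. Loose lids abolish recovery of lambda from E. coli in soft agar overnight at 37 °C, whereas film allows it. In broth they merely reduce the titre. Sealing works with diverse environmental hosts, though its advantage for your isolates needs checking.

Start with any candidate that has a known phage. Detach a plate's underdrain and load each half with replicate host-in-broth, host-in-0.5%-agar and host-free wells. Film one half, lid the other, and incubate your usual way over that phage at 10^6 PFU/mL. Note broth losses, mix agar with phage buffer, and filter and titre each well. Enrichment means exceeding the host-free wells, which collect phage by diffusion. Accept a lid for that combination only if it matches or beats film, allowing for lost volume.

Then screen all ten against the same extracts, with film as the default. Repeat any lidded negatives sealed, count the extracts giving confirmed plaques, and freeze the top three hosts.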